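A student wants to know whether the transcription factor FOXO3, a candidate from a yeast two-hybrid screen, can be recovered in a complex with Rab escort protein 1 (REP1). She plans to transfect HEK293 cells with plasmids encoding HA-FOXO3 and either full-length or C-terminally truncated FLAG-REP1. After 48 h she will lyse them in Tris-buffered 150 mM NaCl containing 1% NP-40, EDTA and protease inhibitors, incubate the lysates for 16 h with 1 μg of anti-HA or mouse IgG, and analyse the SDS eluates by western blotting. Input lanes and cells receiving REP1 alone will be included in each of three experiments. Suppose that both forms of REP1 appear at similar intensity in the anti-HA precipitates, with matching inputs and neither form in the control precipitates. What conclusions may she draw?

Let's follow REP1 through the tube and ask what, besides FOXO3, could bring it down. It could stick to the beads, plastic or antibody, especially if truncation makes it aggregate over 16 hours. But we would then see it in the IgG precipitate, or in the anti-HA precipitate from cells given REP1 alone, and both are clean. Those lanes also exclude antibody chains released by SDS as the source of our bands. The salt and NP-40 are mild, and although EDTA can disrupt metal-dependent contacts, that would more plausibly cost us a signal than create one.

Next we have the tags and overexpression. HA and FLAG are short peptides with no expected affinity for each other, but high concentrations can populate a weak complex that is rare at natural levels. That could matter considerably for a claim about physiology. Her question, though, is whether the proteins can be recovered together, and an association favoured by abundance still answers it.

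Finally, lysis mixes compartments, and the overnight incubation gives the proteins time to meet or to be bridged by another lysate component. The two-hybrid result makes direct contact plausible, but we cannot establish that here, or tell when the complex formed. The long incubation may also hide modest differences in affinity, so we should not read equal bands as equal binding constants.

She may therefore conclude that FLAG-REP1 specifically co-immunoprecipitates with HA-FOXO3 from co-transfected HEK293 cells, supporting the two-hybrid hit. She may also conclude that the deleted C-terminal region is not required for this association, since the remaining protein is recovered about as well as full-length REP1. Whether the binding is direct, occurs between the endogenous proteins or affects FOXO3 function remains a question for further experiments.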